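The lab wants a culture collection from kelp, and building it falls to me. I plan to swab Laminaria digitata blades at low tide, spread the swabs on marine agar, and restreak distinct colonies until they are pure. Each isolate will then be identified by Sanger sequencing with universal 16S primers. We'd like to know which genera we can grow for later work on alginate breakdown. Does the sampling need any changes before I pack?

Kelp, swabs and universal primers together make me think of chloroplasts. When DNA is extracted directly from a swab of frozen Saccharina japonica, chloroplasts take a larger share of the 16S reads than they do from a wash, quite possibly because rubbing injures the blade's cells. If I were profiling the whole community that way, I would compare swabs against shaking the tissue with biofilm remover, clearing the debris and pelleting the bacteria.

But where does my template come from? It comes from a purified colony. Any kelp fragments on the swab will be left behind as I restreak, and chloroplasts don't multiply on marine agar. By the time I run PCR, each tube will hold DNA from one bacterial strain, with no host DNA competing for the primers. Two hours of shaking and two spins would do nothing to improve those sequences.

The swab only has to deliver live bacteria to a plate, which it does well. I'll pack sterile swabs and a cool box, plate the same day, and identify the purified colonies as planned.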